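When near-infrared spectroscopy measures muscle through overlying fat, shorter and longer source–detector separations can agree while the result still varies with fat thickness. In the rectus femoris of lean athletes cycling to exhaustion, a frequency-domain instrument gives similar muscle oxygen saturation (SmO2), and similar falls, from detector pairs at 1.5–2.0 and 2.5–3.0 cm. Yet people with thicker fat show smaller falls, calculated from all separations together, on both frequency-domain and continuous-wave instruments. This happens even where fat is typically only about 5 mm thick. Agreement between separations or instruments does not show that fat's contribution is small, because measurements that share a bias can agree.

It is tempting to expect multi-distance methods to cancel everything above the muscle. They do largely cancel a thin absorber, such as a neutral density filter on a tissue phantom, because dimming every detector equally leaves the slope of log amplitude against distance unchanged. Millimetres of fat, however, occupy part of the volume that both pairs sample. The likely reason for the smaller falls is that fat dilutes the muscle's saturation change similarly at both pairs. Alternatively, people with thicker fat may truly desaturate less because of sex, fitness or workload reached. Either way, you need to know fat thickness to interpret differences between people.

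Measure adipose thickness at the probe site in everyone, including lean participants; skinfold calipers are a workable way. Under one protocol, plot each person's SmO2 fall, from light pedalling to exhaustion, against thickness, comparing people of the same sex and similar fitness where possible. If falls shrink with thickness, first try matching or adjusting for thickness when comparing people or groups; a flat relation is reassuring only if its confidence interval is tight.

If your instrument gives total hemoglobin (oxygenated plus deoxygenated) for each pair, comparing the two is a workable way to look for layering. In lean athletes, it is roughly a sixth higher at the longer pair even while SmO2 agrees. Longer separations sample deeper and muscle holds more hemoglobin than fat, so this excess suggests layering, though it does not show whether or how much a fall is blunted.

Agreement between pairs is fine for showing that the choice between those separations matters little for SmO2. Whether the pattern holds in other muscles or at wider separations isn't established. By default, expect smaller measured SmO2 falls under thicker fat, even in athletes, and record thickness before attributing a difference between people to their muscle.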